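Finding little label in the coenzyme NAD+, a hasty reader might decide that a mouse's dose of labelled nicotinic acid achieved nothing. Yet when the usual pathway is blocked, the dose can still raise NAD+, probably by a route that swaps away the labelled ring. Measuring the total reveals the rise.

More generally, a method that records an effect's usual companion fails whenever the effect arrives alone. Consider a case from natural product chemistry.

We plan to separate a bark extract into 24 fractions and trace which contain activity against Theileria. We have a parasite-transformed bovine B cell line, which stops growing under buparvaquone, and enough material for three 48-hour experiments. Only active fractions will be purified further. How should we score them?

Growth arrest offers an easy score, but it lies downstream of the effect being traced, and downstream events need not follow. Parasite load is the counterpart of total NAD+, and host arrest is the label. Following arrest could send a valuable fraction to waste while we purify a general cell poison.

The analogy cannot give the size of the miss. That is a known fact about Theileria: a compound can roughly equal buparvaquone in reducing load and leave days of host growth unchanged, perhaps because enough parasite remains.

Therefore, score the parasite itself. Run each fraction beside vehicle and 50 ng/mL buparvaquone, stain with DAPI and a parasite nuclear marker, and count at least 50 cells per condition in each experiment. Calculate reduction as 1 − (treated parasite nuclei per cell / vehicle parasite nuclei per cell). Pursue fractions on that figure, testing any that also lower host numbers on uninfected cells.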